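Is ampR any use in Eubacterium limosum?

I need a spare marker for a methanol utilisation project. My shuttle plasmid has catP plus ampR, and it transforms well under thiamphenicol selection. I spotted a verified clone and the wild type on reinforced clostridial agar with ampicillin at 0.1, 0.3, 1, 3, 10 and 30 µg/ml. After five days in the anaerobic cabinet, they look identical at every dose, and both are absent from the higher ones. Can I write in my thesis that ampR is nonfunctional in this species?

Not yet. What you can write is "not usable with ampicillin on agar; carbenicillin and broth untested." In *E. limosum*, ampR can look useless on ampicillin plates while giving modest protection in broth and workable selection on carbenicillin plates. Carbenicillin is the more stable drug, although that has not been shown to be the reason.

Try carbenicillin, and change your spacing when you do. Expect a window of roughly 15–25 µg/ml. Your 10 could let both strains through and your 30 could stop both, as would the customary 50–100.

First check that ampR is driven by a promoter that is strong in this host, and grow the marked inoculum with thiamphenicol to retain the plasmid.

Next, pour separate carbenicillin and ampicillin series at 0.5, 1, 5, 10, 15, 20, 25, 35 and 50 µg/ml. Give half of each plate to the clone and half to the wild type. If cabinet space is tight, concentrate on carbenicillin from 5 to 35.

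Read off the first dose with no wild-type growth and the last with growth of the clone. Those are the edges of the window. Should both disappear together, fill in the gap below that dose. Then run the titrations in broth, where the right drug and dose may differ.

Spots can flatter a weak marker, so finish with a real transformation. Start at 20–25 µg/ml carbenicillin, adjusted to your readings, plate a no-DNA control too, and check colonies for the plasmid by PCR.

In the thesis, report each drug and medium separately. If nothing works, try a different gene against the same drugs, since genes for one resistance can behave very differently in a host. My numbers are only starting points, as the evidence is mostly qualitative and limited to one strain.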